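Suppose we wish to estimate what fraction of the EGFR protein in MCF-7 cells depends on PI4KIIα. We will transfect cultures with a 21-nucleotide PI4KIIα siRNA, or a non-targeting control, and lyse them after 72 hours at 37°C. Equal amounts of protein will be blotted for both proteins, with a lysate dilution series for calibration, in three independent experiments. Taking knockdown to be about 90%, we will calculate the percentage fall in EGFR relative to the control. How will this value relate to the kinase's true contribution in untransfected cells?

From the cell's side, the loss of the kinase is gradual. The siRNA enters over several hours and the message falls during the first day, but existing PI4KIIα keeps working until it is degraded or diluted by division. Only then does EGFR move towards a new level. With an EGFR half-life of roughly hours to a day, 72 hours should allow much of that adjustment, and silencing normally persists that long. Prompt, cold lysis preserves total EGFR. Any remaining lag would make the measured fall somewhat too small.

The cell also retains about a tenth of its kinase. If the dependent EGFR scales in proportion to the kinase, the observed fall will be 90% of the true contribution, so a true 50% would read as 45%. If the enzyme is normally in excess, or the cell compensates through other PI4 kinases, the shortfall will be larger.

Meanwhile, the guide strand encounters other transcripts with partial matches. The non-targeting control reproduces transfection stress but not these sequence-specific effects, which could move EGFR in either direction. Such effects are usually modest for any given protein, and accounting for a large fall would require this particular sequence to hit EGFR or an important regulator appreciably. That is possible but is not the likeliest outcome, and it matters most if the observed fall is small. A second siRNA or a resistant rescue construct would check it.

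The percentage fall should therefore approximate the kinase's true contribution and most likely underestimate it somewhat. Dividing by 0.9 gives a rough correction if the relationship is linear and EGFR has settled. The uncorrected value is best reported as the fall at 90% knockdown, a probably conservative estimate but not a strict lower bound.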